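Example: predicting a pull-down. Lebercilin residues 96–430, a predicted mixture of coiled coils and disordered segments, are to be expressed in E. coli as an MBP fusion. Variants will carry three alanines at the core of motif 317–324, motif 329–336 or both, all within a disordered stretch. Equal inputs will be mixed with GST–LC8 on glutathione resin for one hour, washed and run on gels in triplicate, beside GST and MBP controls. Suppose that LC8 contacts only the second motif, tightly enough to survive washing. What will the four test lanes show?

Let's follow one lebercilin molecule. It emerges in E. coli attached to MBP, which helps keep it soluble. Its coiled coils probably pair with another chain, while the stretch carrying our motifs stays flexible and exposed. On meeting the resin, it has an hour to sample LC8, ample time at ordinary pull-down concentrations. The second motif settles into an LC8 groove as a short beta strand, and, as we have supposed, stays through the washes.

Could three alanines wreck the fragment and remove binding indirectly? They would have to disturb a structure needed for binding, or make much of the protein aggregate. Here they sit in a disordered stretch, with no folded core to damage, and leave the coiled-coil sequences intact. Any small gain in local helicity is unlikely to matter beside losing the side chains that anchor the motif. The first-motif mutant also gives us a useful comparison, with the same kind of change close by.

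Could that neighbouring change weaken the second site? The motifs are separated by four residues, and their cores by more. LC8 reads roughly eight residues, so the first core lies outside the occupied site. We would need a large affinity loss to erase a tight interaction, and there is little reason to expect one.

We should therefore see a clear MBP–lebercilin band, at roughly 80 to 85 kDa, in the wild-type lane and a similarly strong band with the 317–324 mutant. The 329–336 mutant and the double mutant will wash away, leaving no band or only background. GST–LC8, at roughly 37 kDa, should appear equally in all four lanes, and the GST and MBP controls should show no specific capture. That pattern would identify 329–336 as the motif required for binding, with 317–324 dispensable.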